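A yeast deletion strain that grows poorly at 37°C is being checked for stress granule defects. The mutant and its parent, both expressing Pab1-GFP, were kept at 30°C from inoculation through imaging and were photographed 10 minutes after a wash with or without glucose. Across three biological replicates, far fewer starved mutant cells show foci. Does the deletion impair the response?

Observed foci combine a resting background with those induced by starvation, so induction equals the starved percentage minus the fed percentage. Prior heating can distort that quantity, because an hour at 37°C, often used to inactivate conditional alleles, can itself suppress granules. Here the gene is already absent and the cells stayed at 30°C, so no such heating enters the calculation. Compute induction for each replicate and compare the strains as usual. Reproducibly lower induction in the mutant means that the deletion impairs granule formation at 10 minutes.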